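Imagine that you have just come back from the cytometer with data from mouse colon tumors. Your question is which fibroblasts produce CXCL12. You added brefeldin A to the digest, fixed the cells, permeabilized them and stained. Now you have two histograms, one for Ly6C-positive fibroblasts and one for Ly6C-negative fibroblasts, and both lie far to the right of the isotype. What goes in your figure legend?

Write "both subsets produce CXCL12," and you may credit one with protein that it only picked up. Opening the membrane lets the antibody in, but the outside still stains, and CXCL12 clings to cell surfaces. Does brefeldin help? It leaves bound chemokine where it is. Does the isotype? It cannot, because this is real CXCL12, specifically recognized.

So you run two tubes. In the first, you stain cold, intact cells, and only afterward fix and permeabilize. That gives you surface signal. In the second, you permeabilize before staining, which gives you the total. Use the same antibody, concentration and settings, and subtract each tube's own background from the medians. Now take surface away from total for each subset. That is roughly what lies inside, and I say roughly because fixation changes staining.

Then sort both subsets and measure the transcript, because cells can swallow protein too. When internal protein and RNA agree, you have a producer. Mostly surface staining with little RNA points toward capture. We have little evidence on how widely subsets differ this way, so test your own tissue.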